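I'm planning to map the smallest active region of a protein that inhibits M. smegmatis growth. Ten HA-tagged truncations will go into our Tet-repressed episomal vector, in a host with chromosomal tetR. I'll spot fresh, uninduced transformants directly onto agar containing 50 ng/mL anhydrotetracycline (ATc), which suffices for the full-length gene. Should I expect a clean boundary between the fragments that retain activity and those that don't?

Many people would fear takeover by cells that have lost or rearranged the plasmid, but spotting directly avoids the induced liquid culture in which they take over. What catches my eye is that conditions established for the intact protein will judge its weakened derivatives. Wherever a readout has a threshold, a gradual decline appears as a cliff. Mutants of the yeast kinase Chk1 can seem wholly unphosphorylated on a blot that works well for wild type, merely because their modified fraction is too small to see.

Your shorter fragments may be less potent or less stable, and need more expression to stop growth. You could well get a clean boundary, but in the wrong place, making the required region look too long.

ATc does not guarantee full release from TetR, and increasing it or reducing the repressor may not close the gap. Transformation into TetR-free cells is the more sensitive assay, so run it on all ten, with full-length and empty-vector controls. Use equal DNA, and confirm normal yields in your TetR host without ATc. Inhibitory genes typically give at most 0.001 of the empty-vector yield, and others about 0.1 or more. Fragments might fall between, so begin with a cutoff of 0.01 and repeat borderline ones. Draw your boundary from the shortest fragment that is reproducibly positive in either assay.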